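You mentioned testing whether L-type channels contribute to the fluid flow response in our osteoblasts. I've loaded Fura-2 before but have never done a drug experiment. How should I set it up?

Compare the flow response on separate coverslips treated with nifedipine or matched DMSO, stimulating each only once. A second flow response is often smaller anyway, which could pass for inhibition. I'd start with 1 µM nifedipine and follow up with 10 µM, which is common in osteoblast work but less selective.

Make a 10 mM stock in DMSO (3.46 mg/ml) and freeze aliquots in the dark. On the day, dilute 1:10,000 for 1 µM or 1:1,000 for 10 µM in HEPES-buffered saline containing calcium, bringing every solution to 0.1% DMSO. Wrap reservoirs and tubing in foil and keep UV exposures short, because light destroys nifedipine.

Load Fura-2 as usual, mount the coverslip, and record two minutes before gently adding drug or vehicle. Leave it for 15 minutes, imaging every 10 seconds, while the cells also recover from handling. Nifedipine itself raises calcium in some non-excitable cells, which can mimic inhibition. Osteoblasts may not do this, but if yours rise more than with DMSO, switch to verapamil and check it the same way.

Record two more minutes of baseline, then apply your usual flow, or about 10 to 12 dyn/cm² for three minutes, collecting a ratio every 1 to 2 seconds. The flowing buffer must contain the same treatment, or you'll wash the drug off. Match temperatures and clear all bubbles, which trigger large responses themselves.

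Alternate treatments, aiming for three or four coverslips each on at least three culture days, and use separate tubing because nifedipine sticks to plastic. Finish each run with 10 µM ATP to check that the cells are responsive. Compare baseline, peak rise and percentage of cells responding, summarising by coverslip and day.

Before the main series, apply 50 mM KCl, replacing NaCl, very gently to spare coverslips with and without nifedipine. A blocked KCl response shows that the drug works, making an unchanged flow response meaningful. No KCl response suggests few functional L-type channels. If nifedipine does reduce the flow response, confirm with 10 µM verapamil. Expect partial inhibition, since stores and other channels usually contribute too.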